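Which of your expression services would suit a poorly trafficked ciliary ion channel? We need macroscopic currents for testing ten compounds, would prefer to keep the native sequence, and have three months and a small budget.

I'm an AI assistant and don't offer expression services, but the one I would ask a provider or academic core for is Xenopus oocyte expression with two-electrode voltage clamp. It is inexpensive, suits ten compounds, and the low incubation temperature helps some poorly trafficked proteins. Buy a small feasibility pilot first, because the native sequence may give no usable current.

Allow four weeks to compare wild type, wild type with any known partner subunit, and one or two engineered backups, such as a published activating mutant or a retention-signal deletion. Order all constructs at the outset. Ask for roughly 5 and 30 ng of RNA per oocyte, recordings on days two to five, and same-age water controls from two frogs. If your channel is PKD2, also try wild type at about 90 ng on day seven, since its current may only become measurable that late. Agree on a pass criterion beforehand, such as a stable current of at least 500 nA and five times background, with the expected selectivity or block.

If wild type passes, spend weeks five to nine testing each compound at two concentrations, perhaps 1 and 10 µM, in about five oocytes, with vehicle controls. Use the remaining time for full curves on the best two or three. If only a modified channel works, prefer a trafficking change, since gating mutations can alter potency and hide activators.

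Manual patch clamp in transiently transfected HEK293 cells is the better purchase if your channel already has published whole-cell currents, as PKD2L1 does. It also suits very lipophilic compounds, which often look weaker in oocytes. A day at 28 to 30 °C may improve surface expression. If the native sequence is essential and neither system works, ask a ciliary patch lab to test your top one or two compounds. Stable lines and automated patching are unlikely to repay their setup costs.

When requesting quotes, send the channel name, species, compound solubilities and whether you expect block or activation, and make the screening payment conditional on the pilot.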